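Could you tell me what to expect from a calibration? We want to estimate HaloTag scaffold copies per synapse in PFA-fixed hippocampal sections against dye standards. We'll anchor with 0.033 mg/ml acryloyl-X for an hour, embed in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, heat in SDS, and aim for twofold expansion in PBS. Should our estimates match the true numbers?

Your samples go through an extraction that your standards are spared. Anything washed out at that stage is scored as never having existed. The dye is bound covalently to the scaffold, but poorly anchored scaffold may leave in SDS, so your estimates could run low. The size of that shortfall isn't known.

You can avoid the risk by omitting softening. Put the trimmed gels straight into pure water for three washes of an hour each. With your recipe, intact sections swell only about twofold, so there is no need to restrain them with PBS.

Experience with water varies between labs, so check one section for cracks, expansion factor and summed fluorescence above background. Expect roughly eightfold dilution of the dye, while the total over a matched region should hold steady.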